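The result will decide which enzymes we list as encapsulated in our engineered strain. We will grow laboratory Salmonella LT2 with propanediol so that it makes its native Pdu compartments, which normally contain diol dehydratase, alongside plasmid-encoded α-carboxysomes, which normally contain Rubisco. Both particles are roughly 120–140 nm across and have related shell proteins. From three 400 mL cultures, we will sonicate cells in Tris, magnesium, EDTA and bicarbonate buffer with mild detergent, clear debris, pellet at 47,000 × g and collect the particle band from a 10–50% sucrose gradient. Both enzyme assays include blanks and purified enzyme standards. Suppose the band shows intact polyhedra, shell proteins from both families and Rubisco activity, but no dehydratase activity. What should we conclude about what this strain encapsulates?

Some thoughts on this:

A working dehydratase standard tells us that the assay chemistry is sound, but that enzyme has come straight from its tube. Any dehydratase in our band has had to survive sonication, detergent, pelleting and hours in sucrose, inside a particle that reaches the fraction we collect.

Might the shell simply hide the activity? That is unlikely, since intact Pdu compartments admit propanediol and turn it over in ordinary assays with added coenzyme B12. Carried-over sucrose and EDTA are diluted in the reaction, so they too are poor explanations for a complete absence.

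Loss during preparation is harder to dismiss. Tris, magnesium, EDTA and bicarbonate make a carboxysome buffer, whereas Pdu isolation normally includes potassium salt and propanediol, which stabilises the dehydratase. Carboxysomes also tolerate sonication well, while Pdu compartments are more fragile. Similar size and related shell proteins do not guarantee equal survival. If Pdu shells break, released enzyme should largely remain in the supernatant at 47,000 × g, and enzyme that stays enclosed could still lose activity. Either way, we could get a band with only Rubisco activity from cells that had packaged both enzymes.

The intact polyhedra and both shell families seem at first to rule that out. However, the polyhedra could all be carboxysomes, with the Pdu proteins coming from cosedimenting fragments, emptied shells or subunits incorporated into carboxysome shells. Neither observation shows that a loaded Pdu compartment can come through this procedure.

We should conclude that Rubisco is very probably encapsulated and list dehydratase as undetermined, since there is a substantial risk that the preparation itself produces the negative result. Before excluding it, we should take propanediol-grown LT2 without the plasmid through the identical procedure, and follow dehydratase protein and activity through the lysate, supernatant, pellet and gradient for both strains. Only if the parent yields active particles while the engineered strain leaves its enzyme soluble would we have good grounds to call it unencapsulated.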